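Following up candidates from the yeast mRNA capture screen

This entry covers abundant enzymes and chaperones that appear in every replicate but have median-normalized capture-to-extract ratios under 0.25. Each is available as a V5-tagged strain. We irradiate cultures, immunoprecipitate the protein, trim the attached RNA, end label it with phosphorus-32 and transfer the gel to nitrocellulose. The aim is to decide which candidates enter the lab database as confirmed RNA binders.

1. Load inputs and 1 M NaCl-washed immunoprecipitates from irradiated and unirradiated cells, plus an untagged strain and an established binder. These distinguish specific label from background and reveal a failed assay.

2. Image the uncut membrane, then probe it for V5 at short and long exposures. Poor average capture can conceal a scarce form that binds well and runs far from the main band. Checking only the predicted mass misses it.

3. Compare every radioactive band with every V5 band before calling anything a contaminant. This step matters most. Both signals must be absent from the untagged strain. Label lacking a V5 match may belong to a partner.

4. Examine each matched position without UV. An unlabeled V5 band shows that crosslinked RNA did not cause the shift, but leaves open whether the form existed in cells. A band seen only after UV may be an RNA adduct or crosslinked partner, so titrate the RNase.

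5. Exclude cleavage after lysis, especially for faster bands, because fragments can carry most of the label. Test whether the band accumulates in standing lysate, diminishes with protease inhibitors or disappears with V5 at the other terminus.

6. Divide each species' background-subtracted counts by its own unsaturated V5 signal. Using total protein understates labeling by a factor of 1/f, where f is that form's fraction of recovered protein. Take its cellular share from the input, since pulldown can enrich it.

7. Repeat in any condition that improves capture. The minor form and its label should increase together.

8. Enter a subpopulation only when matched label depends on UV and the tag, and step 5 is satisfied. The pattern is known from just one protein, so follow up with denaturing repurification and mass spectrometry. Record blank bands, including the main one, as unconfirmed, because crosslinking or labeling may be inefficient.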